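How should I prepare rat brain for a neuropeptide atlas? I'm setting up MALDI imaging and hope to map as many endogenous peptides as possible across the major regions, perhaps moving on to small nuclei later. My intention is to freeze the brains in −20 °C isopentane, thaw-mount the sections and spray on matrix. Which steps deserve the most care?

Most people start by dissecting faster and tuning the matrix. Yet even when your freezing begins a minute after decapitation, many intact enkephalins, dynorphins and tachykinins give a half to a sixth of their heat-stabilized signal, with fragments about two to ten times stronger. Your atlas would miss nociceptin and show some proenkephalin peptides in the globus pallidus but not the caudate-putamen.

The leading explanation is peptidase activity after death, with perhaps a contribution from heat changing extraction or ionization. Frozen enzymes can resume work, while most heated ones cannot. The first step below therefore matters most.

1. Heat the whole fresh brain to 95 °C in a conductive stabilizer. One option is an evacuated holder and a minimal-compression program started one minute after decapitation.
2. Freeze it and store it at −80 °C.
3. Cut and mount 12 µm sections. A serviceable wash is 35 seconds in 45 mL of chloroform.
4. Apply matrix, for example 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid.
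5. Image at 150 µm, where slight compression, drying and small voids need not spoil the maps.
6. If you add derivatized small transmitters, normalize them to sprayed deuterated standards with matching derivatization chemistry. That reduces suppression artifacts left by root-mean-square normalization.

Before going finer for those nuclei, or buying a stabilizer in preference to colder freezing, heat one hemisphere and freeze the other at the same delay. Image both on one slide with a sprayed, isotope-labeled peptide standard, and compare pairs such as dynorphin A(1–8) and A(2–8). I would drop my recommendation for that use if parents failed to rise, fragments failed to fall, or damage obscured your nuclei.

Without a stabilizer you can still map many peptides, provided you report fragment-to-parent ratios and never call a blank region empty. With one, build the regional atlas from brains heated first and frozen second.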